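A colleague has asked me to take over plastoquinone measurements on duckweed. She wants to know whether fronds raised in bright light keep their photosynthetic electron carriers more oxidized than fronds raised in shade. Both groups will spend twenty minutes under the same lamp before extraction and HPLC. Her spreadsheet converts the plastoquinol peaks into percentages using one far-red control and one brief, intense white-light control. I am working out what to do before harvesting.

Her spreadsheet assumes that a fixed pool responds while stored plastoquinone (PQ) stays unchanged. That can fail in Chlamydomonas, where a brief saturating exposure leaves roughly half of total PQ reduced but several minutes of ordinary light can reach roughly two-thirds. Storage exchange is the inferred cause. I should not presume that duckweed does this, but my analysis must be able to reveal it.

1. I will calibrate bright-grown and shade-grown fronds separately, treating the algal settings as starting points.
2. For F_ox, I will try ten minutes above 700 nm at 50 µmol m⁻² s⁻¹, checked with 20 µM DCMU. For F_red, I will try 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, checked with 5 µM DBMIB added a minute earlier. I must confirm that the inhibitors enter the fronds. Even perfect agreement would not establish a ceiling for twenty minutes.
3. I will time all treatments equally and grind matched amounts of tissue in dry-ice-cold ethyl acetate under the treatment lamp.
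4. Half of each extract will get 5 mM NaBH₄. Dividing the untreated half's plastoquinol signal by the treated half's gives F, the reduced fraction of total PQ.
5. My main table will show F, both references, and the light spectrum, intensity and duration. This matters most, because different references could give the groups different normalized scores at identical F.
6. A later column will hold 100 × (F − F_ox)/(F_red − F_ox), with reference errors propagated and nothing capped or discarded. I will label it an index, since exchange could affect values on either side of 100%.
7. If fronds exceed their reference, I will sample across the twenty minutes and track total PQ per unit of tissue to separate recruitment from synthesis.

I can also try two-hour aerated and anoxic dark incubations as independent reference checks. I will not rely on qL, which can remain high while PQ is strongly reduced.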